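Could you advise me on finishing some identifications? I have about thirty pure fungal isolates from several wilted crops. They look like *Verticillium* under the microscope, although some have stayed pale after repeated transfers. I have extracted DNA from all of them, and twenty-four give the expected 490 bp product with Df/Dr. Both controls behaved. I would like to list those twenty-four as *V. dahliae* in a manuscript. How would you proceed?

Most people would accept appearance plus that band, but doing so can count *Gibellulopsis nigrescens* as *V. dahliae*. It has similar morphology, overlaps in host range and can give a product of identical size. The primers can also pick up *V. isaacii* and *V. longisporum* A1/D1. Treat your positives as presumptive and follow this plan.

1. Above all, sequence ITS1/ITS4 products from all twenty-four, however convincing they look. Redo weak reads and repurify anything mixed.
2. Make an alignment with verified sequences of *G. nigrescens* and the ten *Verticillium* species, cut it to uniform length, and infer a bootstrapped tree with *Gibellulopsis* as outgroup. Believe this over the band or a top database hit.
3. Test with A1f/A1r, including a positive control. A 310 bp product reveals *V. longisporum*, which ITS can miss.
4. Publish as *V. dahliae* only the A1-negative isolates that cluster with its references. Settle doubtful ones with actin sequences.

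Your pale colonies prove nothing either way, since resting structures can disappear in culture. Data on the cross-reaction are sparse, so borrow some *G. nigrescens* DNA and test your own setup.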